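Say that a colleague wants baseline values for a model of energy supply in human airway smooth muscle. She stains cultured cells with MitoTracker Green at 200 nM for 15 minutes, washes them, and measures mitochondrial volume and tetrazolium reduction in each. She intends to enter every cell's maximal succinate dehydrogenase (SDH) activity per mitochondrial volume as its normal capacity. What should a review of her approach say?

Most people would wash thoroughly, include an artificial electron carrier and trust the rates. Yet this loading lowers maximal SDH activity in these cells despite both measures, so her model would start with too little capacity.

She should collect the baseline using matrix-targeted GFP, which causes no detectable activity change. That means 24 hours with CellLight Mitochondria-GFP, a PBS wash and 48 serum-free hours. All her volumes should come from GFP, since MitoTracker Red yields lower volume densities. She can then give the model each evenly labelled cell's rate divided by its mitochondrial volume fraction.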